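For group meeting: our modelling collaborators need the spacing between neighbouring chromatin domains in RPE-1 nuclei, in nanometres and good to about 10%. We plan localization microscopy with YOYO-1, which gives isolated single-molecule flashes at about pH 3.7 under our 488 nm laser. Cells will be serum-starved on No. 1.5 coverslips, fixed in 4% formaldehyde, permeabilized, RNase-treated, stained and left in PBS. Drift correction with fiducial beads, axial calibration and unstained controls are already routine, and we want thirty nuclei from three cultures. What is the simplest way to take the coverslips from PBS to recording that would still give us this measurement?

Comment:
The least work would be to replace PBS with pH 3.7 buffer and record, so let us consider what happens to a nucleus sitting in that buffer. One tempting way to acidify is to let glucose oxidase do it while scavenging oxygen. But the enzyme keeps making acid, so early and late nuclei could blink differently. A defined citrate buffer holds the pH, and adding salt to match the ionic strength of PBS avoids an unnecessary osmotic and electrostatic change.

Chemical damage is the next possibility. Acid slowly depurinates DNA and can loosen protein contacts, but this is mild acid at room temperature on crosslinked material. Over one recording session, wholesale extraction seems unlikely. Dye will also bleach or leave, although losing localizations should mainly cost us precision while the domains remain well sampled.

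The harder issue is whether the nucleus keeps its dimensions. Fixed chromatin is still a charged gel, and pH 3.7 protonates protein carboxyl groups and begins to destabilize base pairing. It could shrink or swell on transfer, then continue creeping during acquisition. Beads on the glass would report none of this, and axial calibration only describes the optics. All thirty nuclei could agree beautifully while sharing a scale error larger than our 10% allowance. Lowering the pH gradually might soften the shock, but would not guarantee the same final size.

Fortunately, YOYO-1 already gives us an ordinary fluorescence image in PBS. We will take a quick, low-power stack there, exchange on the stage into salt-matched pH 3.7 buffer, let it settle, and record. Our one safeguard will be to compare the same nuclei, using outlines and distances between internal landmarks, in PBS and at the start and end of recording. Changes within about 3% are acceptable, a stable uniform change can be rescaled, and nuclei that warp or keep moving cannot supply the number. We are fairly confident in this route, though rearrangement below the diffraction limit remains a residual risk.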